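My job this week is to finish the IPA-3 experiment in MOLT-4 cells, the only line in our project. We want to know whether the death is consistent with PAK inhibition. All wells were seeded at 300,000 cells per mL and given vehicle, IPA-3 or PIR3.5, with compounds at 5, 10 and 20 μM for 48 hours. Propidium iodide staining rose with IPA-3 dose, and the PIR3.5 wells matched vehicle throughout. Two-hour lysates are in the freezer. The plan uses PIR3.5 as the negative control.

PIR3.5 becomes misleading when a line is killed by the isomer itself, as can happen severely in HL-60. It then overstates the background and tells me nothing about how IPA-3 works. Here it matched vehicle in the same cells, at the same doses, density and duration. The control is usable, and I'll follow the plan.

First, I'll apply the same gates to every sample and plot the percentage of dead cells against dose for both compounds, showing vehicle and the spread among replicates.

Second, I'll compare IPA-3 with PIR3.5 at each concentration. Extra death with IPA-3 argues against redox toxicity common to both compounds.

Unequal drug accumulation would matter if I were comparing lines or seeding densities, and I would then use IPA-3's fluorescence to measure it. With one line at one density, I have no such difference to explain and can keep nominal dose on the axis.

Third, I'll blot the frozen lysates for phospho-PAK2 Ser141 and phospho-cofilin Ser3, dividing each signal by its total protein and expressing it relative to vehicle. Two hours is the right time, since total PAK drops later as cells die.

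Fourth, I'll put the phosphorylation and death curves together and see whether they change over similar doses. If they do, I'll write that the killing is consistent with PAK inhibition and is not reproduced by the inactive isomer. If they don't, I'll report the mismatch.

That answers the question I was given, although the support is indirect. If we later want to say that PAK inhibition causes the death, we will need an unrelated inhibitor or genetic depletion that reduces active PAK comparably and kills too. For this figure, PIR3.5 stays as the negative control, and the viability plates need no repeating.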